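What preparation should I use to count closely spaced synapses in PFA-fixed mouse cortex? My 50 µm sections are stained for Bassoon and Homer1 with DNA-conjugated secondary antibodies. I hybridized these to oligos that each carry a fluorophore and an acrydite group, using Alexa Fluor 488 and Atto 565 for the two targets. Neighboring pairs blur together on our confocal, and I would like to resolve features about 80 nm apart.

The usual first choice is standard expansion microscopy with proteinase K digestion, and it is right here.

Softening threatens the signal when a dye is held in the gel only through a protein, as with a HaloTag ligand. Digesting or denaturing that protein can let the dye escape, which is a reason to use an unsoftened preparation when twofold expansion suffices. Your fluorophores sit on oligos with their own acrydite groups. These join the polymer directly, so the dye remains after the antibodies are digested. Go ahead and soften, which also allows the roughly fourfold expansion you need.

1. Image a few recognizable regions for later comparison.
2. Prepare PBS containing 8.6% sodium acrylate, 2.5% acrylamide and 0.15% bis-acrylamide (all w/v), plus 2 M NaCl.
3. On ice, add 4-hydroxy-TEMPO to 0.01%, TEMED to 0.2% and, last, APS to 0.2%. Incubate the sections in this for 30 minutes at 4°C.
4. Lay them flat in chambers filled with the same solution and polymerize for 2 hours at 37°C, keeping them humid.
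5. Trim the gels. Digest overnight in the dark at room temperature with 8 U/ml proteinase K in 50 mM Tris at pH 8, 1 mM EDTA, 0.5% Triton X-100 and 0.8 M guanidine hydrochloride.
6. Wash in plenty of pure water, changing it every 20 minutes until the gels stop growing.
7. Mount on poly-L-lysine-coated glass and collect stacks with a water-immersion objective.
8. Register the channels, segment the puncta and count apposed Bassoon and Homer1 pairs.
9. Calculate the expansion factor from your reference regions. Divide lengths by that factor and volumes by its cube.

Gel behavior varies from lab to lab, so take a single section through first. Confirm that both channels are detectable and that landmarks keep their arrangement. If it tears or warps, extend the digestion before processing the others.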